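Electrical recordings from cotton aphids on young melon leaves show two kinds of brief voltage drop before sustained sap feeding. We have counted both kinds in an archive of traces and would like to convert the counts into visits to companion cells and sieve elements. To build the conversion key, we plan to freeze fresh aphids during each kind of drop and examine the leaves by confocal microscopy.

The key requires pairing each signal with a cell. That cell is marked only by the stylet tips, so they must stay put. Nitrogen striking the aphid tends to dislodge it and withdraw them. It follows that the blade should take the impact: let the aphid hang underneath, and pour on the upper face during the drop, while recording.

Retention is still only about one third to one half, so N pairs require at least 2N to 3N freezes for each kind of drop, before dissection losses. These fractions come from practical experience, so check them in a pilot.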